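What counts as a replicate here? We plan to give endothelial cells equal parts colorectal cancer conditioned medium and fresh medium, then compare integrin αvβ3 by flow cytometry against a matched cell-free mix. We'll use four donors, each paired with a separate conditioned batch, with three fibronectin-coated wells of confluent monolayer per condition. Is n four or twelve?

A generous dose with no gentler comparison makes me check for overshoot before counting samples, because treatment can wreck the thing it's meant to deliver. Detergent intended to free nuclei from frozen shrimp tissue can destroy them, probably because thawing has already exposed them.

Half-strength tumour medium can likewise cost you replicates in self-assembled vessel chips, where perfusion becomes unreliable, possibly because the vessels keep sprouting and widening. That failure requires a network of lumens, though, and your monolayers have none.

Keep the 1:1 mix, and use n = 4. Take the median fluorescence for each well, average the three wells per condition, and compare conditioned with control as pairs within each donor.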